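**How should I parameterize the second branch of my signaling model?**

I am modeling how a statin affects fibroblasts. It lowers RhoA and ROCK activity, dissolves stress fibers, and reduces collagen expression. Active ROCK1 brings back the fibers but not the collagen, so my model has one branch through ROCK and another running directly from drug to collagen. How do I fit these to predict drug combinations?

**Best answer:** The usual approach gives every unrescued output its own branch, but that treats ROCK1 as the entire family. Your construct leaves ROCK2 suppressed. If ROCK2 maintains collagen, the model could fit perfectly and still wrongly predict that ROCK inhibitors spare it. The recovered fibers show only that ROCK1 is doing its own job.

Settle the wiring first. Check that both kinases are present and suppressed, then silence each alone, confirming that the other persists. Score fibers and collagen in parallel. Fibers tracking ROCK1 and collagen tracking ROCK2 would indicate divided duties. If neither knockdown lowers collagen, silence both.

Next, see whether two unrelated inhibitors covering both kinases lower collagen without statin. Test their shared regulator too. Because RhoA is an activator, ask whether maintaining its activity blunts the statin response, remembering that it has other effectors.

If everything agrees, fit separate ROCK1 and ROCK2 nodes, marking the collagen link as probable until active ROCK2 rescues it. Favor your bypass if verified inhibition of both leaves collagen unchanged, or restoring both fails.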